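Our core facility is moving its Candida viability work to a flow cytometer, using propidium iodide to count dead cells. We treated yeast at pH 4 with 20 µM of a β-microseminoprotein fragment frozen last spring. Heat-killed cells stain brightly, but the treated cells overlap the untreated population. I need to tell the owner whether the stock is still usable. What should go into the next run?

Add a sample in which the fragment has been premixed with 20 µM EDTA, plus a sample with that much EDTA and no fragment. Calcium blocks killing by these peptides, and any carried in from the stock can do so even in acidic buffer. A cytometer will miss that hidden activity just as plating would. EDTA can revive stored material, although trace calcium is only the inferred reason.

Keep your existing samples, and add known active fragment with EDTA. Run replicates in low-salt buffer at pH 4 for four hours at 37°C, with matched volumes, then stain and gate them identically.

Calculate recoverable killing as 100 × (1 − live fraction with premix / live fraction with EDTA only). That denominator accounts for damage from the chelator itself. Plate a portion too, to confirm that dye uptake tracks death.

If killing returns, add 0.5 mM calcium chloride to one premix and 0.5 mM magnesium chloride to another. Only calcium should cancel it. Report the stock as usable with EDTA if it approaches fresh material. If nothing returns, repeat with 40 µM EDTA and a matching control before calling it inactive.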